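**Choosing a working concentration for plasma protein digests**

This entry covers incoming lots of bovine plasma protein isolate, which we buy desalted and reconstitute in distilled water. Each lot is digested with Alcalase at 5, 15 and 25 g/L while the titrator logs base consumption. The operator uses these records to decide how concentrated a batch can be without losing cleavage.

1. Check the material. Whole citrated plasma needs dialysis and a fresh protein assay to show what its proteins can reach, because small solutes depress measured hydrolysis even at low loading. Our isolate is already desalted, so proceed directly.
2. Assay the stock and dilute it with water, since there is no appreciable salt load to vary alongside protein.
3. Keep the enzyme-to-protein ratio, pH, temperature and time constant, so that only loading differs.
4. Choose the highest loading that maintains cleavage, because the dilute run is a fair reference here.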